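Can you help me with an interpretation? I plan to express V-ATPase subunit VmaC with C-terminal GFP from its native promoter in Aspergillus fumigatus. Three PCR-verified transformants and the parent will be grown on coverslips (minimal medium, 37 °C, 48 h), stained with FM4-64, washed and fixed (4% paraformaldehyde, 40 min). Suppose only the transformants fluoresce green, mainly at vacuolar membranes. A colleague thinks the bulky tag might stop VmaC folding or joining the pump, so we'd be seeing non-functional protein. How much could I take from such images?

Your colleague's concern is best judged by how VmaC reaches the membrane. Subunit C is a soluble protein with no membrane anchor, and it is recruited by binding other V-ATPase subunits. If GFP prevented folding or assembly, I would expect diffuse cytoplasmic signal, aggregates, or GFP in the vacuolar lumen after degradation. A clean rim would require some other route to that particular membrane, which is unlikely. The tag could still permit binding while impairing pumping, and any remaining untagged copy could conceal that defect.

The stain could also supply a rim, since FM4-64 labels vacuolar membranes and is excited by blue light. However, its emission is far red, and your identically stained and fixed parent has no green signal. That largely excludes both bleed-through and aldehyde autofluorescence.

The remaining handling deserves a quick check. Glucose depletion over 48 hours or a glucose-free wash can release subunit C from the pump, while paraformaldehyde can dim GFP, distort vacuoles and disperse ordinary FM4-64, which fixes poorly. These effects would mainly weaken or blur the pattern, and are unlikely to create a specific green rim. A live image of young hyphae in glucose medium would help if the red outline is poor or you want to quantify the membrane-bound fraction.

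You could reasonably conclude that VmaC-GFP is expressed and localises mainly to vacuolar membranes, as expected for a V-ATPase subunit. That is good evidence against gross misfolding or failure to associate with the pump, particularly with the native promoter and three agreeing transformants. The images do not measure proton pumping. To call the fusion functional, confirm that it is the only vmaC copy and show parental growth and sporulation, including at alkaline pH or with elevated calcium or zinc, where V-ATPase mutants struggle.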